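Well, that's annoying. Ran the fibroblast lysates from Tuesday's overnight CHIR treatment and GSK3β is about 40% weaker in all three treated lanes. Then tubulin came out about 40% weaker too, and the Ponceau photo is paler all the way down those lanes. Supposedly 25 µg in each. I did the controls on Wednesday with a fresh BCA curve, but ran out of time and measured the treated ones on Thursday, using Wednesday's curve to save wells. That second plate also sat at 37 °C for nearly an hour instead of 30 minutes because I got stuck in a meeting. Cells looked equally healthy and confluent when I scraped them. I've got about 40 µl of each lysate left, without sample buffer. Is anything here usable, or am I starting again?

Your lysates should be fine. The longer BCA incubation gave extra colour, so Wednesday's curve overestimated the treated samples and you underloaded them. GSK3β, tubulin and Ponceau all fell together, so there's no sign that CHIR changed GSK3β.

- Reassay all the lysates on one plate with fresh standards, for 30 minutes at 37 °C. Diluting 6 µl to 60 µl gives duplicate 25 µl wells. Match the lysis buffer concentration in the standards.
- Rerun at equal loading, dropping everything to 15 or 20 µg if the treated samples won't fit the wells.
- Keep this blot as a provisional result, normalised to Ponceau if the bands aren't saturated.

If lysate gets tight, skip the BCA and rebalance from the Ponceau, loading about 1.7 times the previous treated volumes.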